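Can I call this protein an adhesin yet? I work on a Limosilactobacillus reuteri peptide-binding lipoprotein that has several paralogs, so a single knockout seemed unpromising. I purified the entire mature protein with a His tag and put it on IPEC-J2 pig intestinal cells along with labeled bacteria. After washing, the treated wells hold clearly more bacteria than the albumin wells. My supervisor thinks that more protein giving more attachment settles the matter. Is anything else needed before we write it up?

The detail that matters is "entire mature protein." Your construct may retain the region that associates with the bacterial surface, letting it act like double-sided tape. That can boost attachment tenfold or more without showing that the native protein is ever used.

Use your His tag to measure binding to IPEC-J2 cells and to intact L. reuteri separately on a cytometer, with antibody-only tubes for each. If both are positive, model the structure and make the ligand-binding domain without the N-terminal region. Repeat the staining, and move the boundaries until you have host binding with no bacterial signal above background. Be strict, because even weak residual binding can raise adhesion.

Now put the short version, your current version and albumin on one plate, each added with bacteria for an hour. Try 0.1–10 µg/ml, or more if needed for saturation, and normalize bacteria per cell to albumin.

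If the long version enhances and the short one inhibits, you have support for a role in attachment. State that the paralogs could share the same sites.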